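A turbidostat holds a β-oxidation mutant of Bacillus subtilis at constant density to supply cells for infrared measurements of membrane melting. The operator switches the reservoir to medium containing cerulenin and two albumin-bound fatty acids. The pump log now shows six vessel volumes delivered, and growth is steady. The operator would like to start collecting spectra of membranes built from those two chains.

Collection should wait for a chemical analysis of the cells. In a well-mixed vessel, inherited material falls as exp(−V), where V is the number of volumes exchanged. Six volumes give about 0.25%, but this describes native fatty acids only if their production ceased entirely at the switch. Steady growth offers no such assurance.

Withdraw cells at least every three volumes, the equivalent of one 1:20 passage. Convert their fatty acids to methyl esters and use GC/MS to quantify native species absent from the reservoir. Each time, seed washed cells into a tube with cerulenin and no fatty acids. Turbidity exposes an ineffective block, while a clear tube still allows for slight synthesis.

Clearance and adaptation can take five to eight batch passages, corresponding to roughly 15–24 volumes. This is only a guide for preparing medium, since its narrow basis is batch growth in heavy water. Collect once native chains are acceptably low, and verify the collected cells. If the decline stalls, test the cerulenin in the reservoir.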